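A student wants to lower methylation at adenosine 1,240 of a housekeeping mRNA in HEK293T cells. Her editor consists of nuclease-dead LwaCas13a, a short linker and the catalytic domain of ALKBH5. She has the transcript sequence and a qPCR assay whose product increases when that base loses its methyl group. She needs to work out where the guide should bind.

Extra product arises when transcripts are demethylated, which requires both editor binding and enzyme access to base 1,240. The guide fixes where binding occurs, and the construct sets the reach. ALKBH5's single-strand preference would predict better access beside the guide. Yet this fusion works on covered bases, by an unknown mechanism, and can fail only 3 nt outside. Offsets from other editors therefore do not transfer. The 28-nt target must contain the site, so she reverse-complements bases 1,226–1,253, checking uniqueness. Because the boundary has limited support, she also assays a flanking guide.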